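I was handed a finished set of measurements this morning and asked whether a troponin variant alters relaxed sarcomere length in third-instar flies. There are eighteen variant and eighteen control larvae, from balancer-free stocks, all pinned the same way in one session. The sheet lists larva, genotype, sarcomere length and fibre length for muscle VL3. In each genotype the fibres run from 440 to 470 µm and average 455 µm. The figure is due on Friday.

Is there any reason not to compare the means? That goes wrong when one genotype is smaller, because sarcomeres lengthen with growth even within an instar. The false difference is about the slope of sarcomere length on fibre length times the difference in mean fibre length. In that situation I would restrict both groups to one muscle and a shared span, such as 400–500 µm.

Here both groups average 455 µm over the same narrow range in the same muscle, so that product is zero. Reports of the size relationship are mixed, and a quick scatterplot will let me check ours, but size cannot explain a gap between these groups. With no balancers, there is no TM6B bringing in Tubby to shorten the control sarcomeres either.

The ordinary analysis is right. I'll keep every fibre, calculate one mean per larva, run a two-sample t-test and plot the difference with its confidence interval.

The legend will describe any difference as an effect of genotype. Whether it is direct or follows from altered muscle activity is a separate question.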